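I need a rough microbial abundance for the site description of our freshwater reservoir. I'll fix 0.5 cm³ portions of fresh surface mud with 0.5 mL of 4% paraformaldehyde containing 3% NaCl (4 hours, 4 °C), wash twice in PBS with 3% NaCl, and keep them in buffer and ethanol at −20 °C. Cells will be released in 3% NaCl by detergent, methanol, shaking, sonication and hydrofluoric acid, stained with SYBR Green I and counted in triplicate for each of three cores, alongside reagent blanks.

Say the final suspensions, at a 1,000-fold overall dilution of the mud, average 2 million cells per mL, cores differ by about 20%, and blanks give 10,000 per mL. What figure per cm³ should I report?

What you count with SYBR Green I is cell-shaped objects containing enough nucleic acid to fluoresce, whether active, dormant or recently dead. Mud can also contribute fluorescent mineral grains and debris, which reagent blanks cannot reveal. However, hydrofluoric acid removes much of the silicate background, and free DNA and viruses generally appear as haze or pinpoints. If the mud held no cells, you would expect counts near the blank plus some irregular debris, far short of two million convincing cells per mL. The blank itself is only 0.5% of your signal.

Cells could also be hidden or lost. The 3% NaCl is a marine concentration and is hypertonic for freshwater organisms, but it first arrives with the fixative and is diluted by the pore water. Its likely effect is some shrinkage, which leaves walled cells and their DNA countable, and the later salty washes act on cells already fixed. It would have to destroy a large share of the community to change a rough abundance, and that is unlikely. Washing losses and incomplete release from particles may make the count somewhat low, but your combined extraction should keep it in the right order of magnitude.

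Subtracting the blank gives 1.99 million cells per mL, and multiplying by the overall 1,000-fold dilution gives 1.99 × 10⁹ per cm³. That overall factor already accounts for the 0.5 cm³ portion, so no further doubling is needed. I would report about 2 × 10⁹ cells per cm³ of wet surface sediment, by direct SYBR Green I counts, with roughly 20% variation among three cores. That is an ordinary abundance for reservoir mud and is suitable for your site description.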